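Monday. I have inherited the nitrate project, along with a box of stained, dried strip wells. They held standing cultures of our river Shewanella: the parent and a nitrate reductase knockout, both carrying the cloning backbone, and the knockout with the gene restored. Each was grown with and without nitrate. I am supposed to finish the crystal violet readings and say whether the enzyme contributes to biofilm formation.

The dye in these wells comes from cells at the meniscus and cells on the oxygen-starved floor. Nitrate may chiefly help the latter. If the backbone has thickened the meniscus ring, a response that would otherwise double the total could vanish into the scatter.

So the solvent waits. I will photograph the strips sideways and from underneath, then score ring and floor individually. I also need a repeat including plasmid-free parent and knockout, with and without nitrate, since I cannot assume what this backbone does in our strain.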